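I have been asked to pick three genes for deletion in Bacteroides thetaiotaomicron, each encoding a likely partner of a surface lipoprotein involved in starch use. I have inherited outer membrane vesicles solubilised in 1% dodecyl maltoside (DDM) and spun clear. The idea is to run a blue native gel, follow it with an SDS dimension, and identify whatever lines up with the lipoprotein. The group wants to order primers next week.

My shortlist will depend on vertically aligned spots, and a smeared lane could hide even an abundant partner. Vesicle extracts can smear despite looking clear, possibly because solubilised lipid stays in the supernatant. Spinning again is unlikely to help, so I should wash the extract before adding dye.

I will save an untreated portion, then dilute 200 µl with 1.8 ml of cold native sample buffer containing 0.5% DDM. I will concentrate it back to 200 µl on a 100 kDa regenerated cellulose ultrafilter, starting at 3,000 × g and mixing between short spins. A tighter filter would accumulate detergent micelles. Part of it gets a second wash with 0.1% DDM.

After remeasuring protein, I will add Coomassie G-250 to a quarter of the detergent concentration and immediately load equal amounts of all three samples. The evidence for washing is only qualitative, so I need that comparison. I must also check the filtrate for my lipoprotein and watch for new subcomplexes. Primers can wait until I have compact spots from the least washing that works.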